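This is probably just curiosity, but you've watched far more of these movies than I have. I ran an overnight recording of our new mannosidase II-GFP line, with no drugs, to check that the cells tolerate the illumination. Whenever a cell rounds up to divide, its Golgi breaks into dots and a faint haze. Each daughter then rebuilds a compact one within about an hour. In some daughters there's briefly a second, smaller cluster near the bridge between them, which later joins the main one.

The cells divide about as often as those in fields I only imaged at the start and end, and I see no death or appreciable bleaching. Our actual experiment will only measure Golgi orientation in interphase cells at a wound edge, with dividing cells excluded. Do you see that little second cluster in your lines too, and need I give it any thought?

That little cluster is normal, and you needn't change anything. I don't have lines or movies of my own, but it's well described in mammalian cells. After dispersing into dots and haze in mitosis, the Golgi reassembles in each daughter as a larger cluster by the centrosome and a smaller one beside the bridge, which then moves round to join it. Seeing it in only some daughters is unsurprising, since it's brief and can lie outside the focal plane.

With matching division rates, no death and no appreciable bleaching, your illumination looks well tolerated. Just count daughters still joined by a bridge as dividing when you exclude cells, and go ahead with the wound experiment.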